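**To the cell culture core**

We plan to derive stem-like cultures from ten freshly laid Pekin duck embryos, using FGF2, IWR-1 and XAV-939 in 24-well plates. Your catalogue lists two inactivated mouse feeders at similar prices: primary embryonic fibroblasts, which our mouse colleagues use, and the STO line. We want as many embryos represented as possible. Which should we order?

**Reply**

Those entries look like two versions of one product, but a feeder's record with one species and medium doesn't guarantee its performance with another.

Your colleagues' experience concerns mice. With chicken embryos in your medium, primary fibroblasts mostly yield differentiated cells. If ducks respond similarly, you could finish with a single culture.

We suggest STO, which supports colonies from most chicken embryos. The difference is unexplained, so it may not extend to ducks. Take a vial of each for a pilot on spare eggs, and compare the proportion of embryos forming stem-like colonies before committing your ten. Plate feeders on 0.1% gelatin a day early, include both inhibitors, and start FGF2 at 4 ng/mL, as higher doses impair passaging in chicken. Plan for only short-term maintenance.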